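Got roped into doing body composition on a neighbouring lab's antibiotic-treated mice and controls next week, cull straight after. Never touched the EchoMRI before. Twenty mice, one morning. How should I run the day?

Get trained beforehand, then allow about two hours for scanning, with a second person culling and dissecting. Confirm that you're covered by the animal protocol. Above all, arrange to weigh the fat pads, and each caecum full and emptied. Antibiotics enlarge the caecum, and its contents add to lean mass. In germ-free mice they can also read unpredictably as fat, and the same may happen after antibiotics.

On the day, run the system test with the oil standard first, and keep metal away, checking for ear tags in advance. Leave food and the usual water available unless the protocol requires fasting. Alternate treated and control cages so time of day affects both equally.

Weigh each mouse, guide it awake into the correctly sized holder, and insert the plunger until it is snug but breathing freely. Scans take roughly one to three minutes. Use identical settings throughout, with water measurement on, since treated mice may be dehydrated. Scan in duplicate, and repeat if the mouse moved or fat differs by more than about 0.2 g. Fat plus lean should come to a little under body weight. Check this before handing the mouse over for culling.

Clean the holder between animals, and use one per group if they're collecting microbiota samples. Bring prelabelled tubes and a sheet for ID, time, and body, caecal and fat pad weights, and export the data before leaving. Ideally, have someone blinded dissect the gonadal, inguinal and interscapular brown fat once the caecum is out, since its size reveals the group. Plot scanned fat against summed pad weight, and rely on the pads if treated mice scan high or scatter more.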